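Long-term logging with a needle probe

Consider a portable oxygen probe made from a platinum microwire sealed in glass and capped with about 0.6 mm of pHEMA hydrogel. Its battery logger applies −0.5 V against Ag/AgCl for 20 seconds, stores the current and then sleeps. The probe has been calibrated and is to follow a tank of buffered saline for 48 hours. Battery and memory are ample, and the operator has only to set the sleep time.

Set the sleep time from the number of pulses the run can afford. A few minutes would let oxygen diffuse back, but platinum under thick pHEMA can gain sensitivity with repeated pulsing. At two-minute spacing, the current magnitude may grow by more than half in a day with no change in oxygen.

If k is the percentage gain per pulse, E the acceptable percentage drift and T the duration, the minimum interval is kT/E. Taking k = 0.1 and E = 5 allows 50 pulses, which over 2,880 minutes means about one an hour. Little detail is lost, since such a cap needs over half an hour to register most of a change.

This value of k is provisional and must be remeasured for a needle probe. Hold at least three probes at the proposed interval and three at a different one, with one group hourly, in protein-free buffer at constant oxygen and temperature for 48 hours. Regress current magnitude on time and calculate k = 100 × slope × interval / initial magnitude. Agreement between the groups supports counting pulses.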